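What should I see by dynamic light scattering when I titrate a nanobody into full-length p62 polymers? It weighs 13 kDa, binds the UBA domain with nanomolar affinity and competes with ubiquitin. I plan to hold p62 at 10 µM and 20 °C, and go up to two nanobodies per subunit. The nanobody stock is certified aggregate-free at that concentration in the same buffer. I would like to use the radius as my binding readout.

**Best answer:** Nanobody aggregates are the usual nuisance, but your stock's specification covers those. I'd be more careful about using the size of a reversible polymer to report binding.

Size rises predictably only if the number of subunits per particle holds steady. A ligand can lower that number even from a remote site, and losing subunits easily swamps the weight of a small ligand. Your radius and scattering intensity could therefore both fall, and you might dismiss strong binding as protein settling out.

One ubiquitin-competitive UBA nanobody disassembles p62 although the PB1 domain is untouched, making it elute from a sizing column near a PB1 mutant. The mechanism is unknown and yours may differ, but plan for a decrease.

Measure wild-type p62 and the assembly-defective K7A/D69A mutant first, as your upper and lower references. A few surviving polymers can dominate scattering, so also run the final mixture by size exclusion, collecting from the void through free nanobody. If full-length p62 reappears on gels around or slightly before the mutant, interpret the titration as disassembly, and measure affinity separately on the isolated UBA domain.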